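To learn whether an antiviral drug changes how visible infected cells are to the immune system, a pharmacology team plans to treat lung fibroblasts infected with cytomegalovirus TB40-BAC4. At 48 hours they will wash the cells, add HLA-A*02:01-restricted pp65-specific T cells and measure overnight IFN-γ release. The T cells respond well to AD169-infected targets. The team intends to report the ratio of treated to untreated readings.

Write each reading as B + S, where B is background and S is release caused by presented antigen. The proposed ratio is (B + treated S) / (B + untreated S). If presentation is below the T cells' threshold in both arms, this becomes B/B, and the drug appears neutral whatever it does.

That is a real possibility here. S depends on how much pp65 is presented before immunoevasins intervene. AD169 brings in an unusual excess, which is probably why its recognition withstands US11. TB40-BAC4 has no US2, US3 or US6, yet US11 with a leaner antigen supply apparently can erase S for T cells introduced at 48 hours. IFN-γ pretreatment need not restore it.

It follows that untreated S must be established first. Measure undiluted supernatants and calculate (infected − uninfected) / (peptide-loaded − uninfected), keeping AD169 only as a positive control. Compare drug arms once this value is reproducibly positive.

Experience elsewhere is mixed, and engineered T cells cultured with targets from infection onward can respond. Check your own system by varying schedule, inoculum and effectors independently with one stock.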